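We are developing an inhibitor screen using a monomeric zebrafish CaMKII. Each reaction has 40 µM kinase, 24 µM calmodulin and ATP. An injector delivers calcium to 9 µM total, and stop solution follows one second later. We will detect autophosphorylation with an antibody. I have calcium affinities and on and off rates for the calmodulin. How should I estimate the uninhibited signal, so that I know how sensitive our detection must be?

The usual estimate takes fully loaded calmodulin from an equilibrium equation, but with so little calcium and time it can exceed kinetic predictions of phosphorylation a hundredfold or more. Omitting binding by partly loaded calmodulin offsets only a few-fold, so you could choose far too insensitive an assay.

Instead, simulate calcium entering and leaving each lobe, holding total calcium at 9 µM. Let all nine loading states bind kinase. Have paired subunits phosphorylate at about 1 per second when fully loaded, and 10 to 20 times slower with one lobe filled. Verify the one-second prediction in pilot wells, since that gap remains experimentally untested.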